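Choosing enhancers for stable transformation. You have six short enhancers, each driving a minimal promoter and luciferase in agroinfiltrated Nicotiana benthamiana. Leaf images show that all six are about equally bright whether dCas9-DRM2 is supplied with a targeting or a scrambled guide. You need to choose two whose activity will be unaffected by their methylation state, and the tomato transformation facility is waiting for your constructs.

The usual choice is whichever enhancers changed least under DRM2, but that can select elements that depend on methylation. If the leaf has already methylated a reporter, adding more may do nothing. Weak DRM2 activity would also give flat images.

Before choosing, try removing methylation:

1. Retest each enhancer with a dCas9 fusion to the human TET1 catalytic domain, a dead TET1 fusion, and unfused dCas9.
2. Give central, terminal and scrambled guides their own patches within leaves. A poorly placed guide can miss the relevant cytosines.
3. Divide the targeting/scrambled signal ratio for active TET1 by that for dead TET1, and test its logarithm against zero across plants.
4. Set aside enhancers that respond specifically to active TET1. Dimming indicates a need for methylation, while brightening indicates repression.
5. Bisulfite sequence the remaining reporters under scrambled and targeting guides. Where the baseline is low, rely on active versus dead methyltransferase.

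Host methylation has been inferred from limited reporter evidence, so that last check matters. Advance enhancers whose output holds steady through a confirmed methylation change.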